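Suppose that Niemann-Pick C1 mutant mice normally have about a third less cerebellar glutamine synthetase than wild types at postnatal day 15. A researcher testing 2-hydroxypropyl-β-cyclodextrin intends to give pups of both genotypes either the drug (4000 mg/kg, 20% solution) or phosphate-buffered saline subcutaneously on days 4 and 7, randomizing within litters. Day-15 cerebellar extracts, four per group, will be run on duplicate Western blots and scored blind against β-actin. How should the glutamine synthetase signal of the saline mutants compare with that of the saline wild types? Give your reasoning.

I start from the fact that saline does nothing to correct the cholesterol trafficking defect, so these mutants should resemble untreated ones unless the procedure itself changes glutamine synthetase.

Could it? The enzyme, concentrated in Bergmann glia and other astrocytes, is inducible by glucocorticoids, so I should consider the stress of handling and injection. However, these are two brief episodes at an age when the pups' adrenal stress response is subdued, and the last comes eight days before collection. Both genotypes also receive the same handling within the same litters. To erase the deficit, stress would have to raise the mutant level by about 50% relative to wild type and keep it there for over a week. That seems very unlikely. The volume, 20 mL/kg if matched to the drug, is only about 50–80 microlitres per pup and should be readily absorbed.

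I also wonder whether cell loss could distort the β-actin reference. Substantial Purkinje cell death comes weeks later in these mice, though, and actin in a whole cerebellar extract comes from many cell types. I would not expect a shift anywhere near a third.

I therefore expect the saline mutants to show a glutamine synthetase to β-actin ratio about a third lower, or roughly 0.65–0.7 with saline wild types set to one. Four animals per group will give some scatter around that value, but this is the appropriate baseline against which to judge cyclodextrin rescue.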